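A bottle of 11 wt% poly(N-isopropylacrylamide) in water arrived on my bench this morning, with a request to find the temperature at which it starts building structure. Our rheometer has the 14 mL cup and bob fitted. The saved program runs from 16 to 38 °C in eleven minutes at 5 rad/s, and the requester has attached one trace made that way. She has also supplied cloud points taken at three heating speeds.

That program works out to 2 °C/min, too quick to take on trust. Could I correct it from her cloud points? No, because those come from different hardware. Turbidity transitions can move up with speed while the rheometer's onset moves down, as it might if heat reaches our liquid before our sensor.

I will divide the bottle and run 0.2, 0.5, 1.2 and 2 °C/min. Any reused portion gets a long chill first, since the associations are slow to come apart. On a graph of onset versus speed, I am looking for a level stretch at the slow end. That is my answer, and without one I must slow down further.

The downward drift is not seen consistently between laboratories, and the sensor story is only plausible. Dipping a thermocouple into the cup will let me test the offset here.

After checking that 1 and 30 rad/s give the same upturn, I will send it back labeled "pre-gel onset," explaining that both gelation and cloudiness may come later.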